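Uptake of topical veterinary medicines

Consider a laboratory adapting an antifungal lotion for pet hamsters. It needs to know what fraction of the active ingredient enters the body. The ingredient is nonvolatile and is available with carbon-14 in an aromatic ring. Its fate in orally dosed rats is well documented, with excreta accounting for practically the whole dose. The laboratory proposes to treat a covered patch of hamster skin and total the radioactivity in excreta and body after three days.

Such a total measures absorption only if every exit is sampled, including the breath. Species differ in how much label they oxidize to CO₂, and ring labelling gives no guarantee against it. Even where rats exhale almost none, mice given a low dermal dose can exhale roughly a quarter of the absorbed label, more than oral mouse data would suggest. This magnitude is thinly supported and cannot predict the hamster's behavior. Each new species and route therefore needs its own measurement, including the lowest dose.

Animals are housed singly in sealed, flow-through glass chambers. Exhaust air passes through two isopropanol traps and then two 1 N sodium hydroxide traps, all on ice. These are changed at 4, 8, 12 and 24 hours and daily thereafter, and counted separately to reveal breakthrough.

Absorbed dose equals urine + cage rinse + feces + gut contents + tissues + carcass + CO₂ + exhaled volatiles. Washed treated skin is reported separately. Without traps, the sum is a lower bound unless recovery is essentially complete.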